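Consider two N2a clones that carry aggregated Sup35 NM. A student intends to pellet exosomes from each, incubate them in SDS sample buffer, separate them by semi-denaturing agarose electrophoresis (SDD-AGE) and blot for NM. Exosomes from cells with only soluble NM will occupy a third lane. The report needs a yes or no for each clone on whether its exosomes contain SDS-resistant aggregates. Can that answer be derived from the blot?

It can, as we see by following the protein from vesicle to signal.

First, divide the NM in a preparation into three possible pools: monomers, assemblies that fall apart in SDS, and assemblies that withstand SDS.

Second, add the sample buffer without boiling. The detergent dissolves the membranes and reduces the second pool to monomers. The third pool remains assembled.

Third, run the gel. Monomers travel far, while resistant polymers travel slowly and spread out according to size.

Fourth, blot. The fast signal represents the first two pools together, and the slow signal represents the third. The measurement thus reports SDS-resistant assemblies, but it cannot tell us how the remaining protein was arranged.

Fifth, ask whether the conclusion needs that missing information. It would if the student meant to call the preparations equivalent. Sup35 NM exosomes that look alike by SDD-AGE can differ markedly in small oligomers after glutaraldehyde cross-linking and SDS-PAGE. The loss of fragile oligomers in SDS is one possible explanation, and uneven cross-linking is another. A claim of equivalence would call for a cross-linked comparison alongside soluble-only exosomes.

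Sixth, note what the report actually requires, which is the presence or absence of the third pool in each clone. Moving protein between the first two pools cannot alter that answer. Cross-linking efficiency cannot alter it either, since these samples receive no cross-linker. Under either explanation, SDD-AGE measures the right thing.

The procedure follows directly. Load comparable amounts of NM from the two clones and the control, then run, transfer and probe them together. Confirm that the control shows only fast-migrating NM. Record a yes for each clone with slow-migrating signal above that background, and record none detected for a clone without it. The student should run SDD-AGE as planned.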